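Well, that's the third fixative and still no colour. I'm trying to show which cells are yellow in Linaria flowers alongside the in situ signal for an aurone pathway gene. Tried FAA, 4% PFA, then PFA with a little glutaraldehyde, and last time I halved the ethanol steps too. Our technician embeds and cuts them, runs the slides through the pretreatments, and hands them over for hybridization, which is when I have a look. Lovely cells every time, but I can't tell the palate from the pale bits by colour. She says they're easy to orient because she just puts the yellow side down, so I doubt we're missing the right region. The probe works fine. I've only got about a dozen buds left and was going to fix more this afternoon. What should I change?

Hold off fixing more this afternoon. If your technician can put the yellow side down, the colour is surviving fixation and is apparently still there at embedding. You only look after the pretreatments, so it's probably washing out during dewaxing, rehydration or the later steps. The other possibility is that a thin section holds too little pigment to see.

You can tell these apart today without using a bud:

1. Ask her when she last sees yellow, and look at an existing block together, including its cut face.
2. Have her cut a few sections at the usual thickness and a few at 20 to 30 µm. Examine them in the wax, before and after floating out, since warm water could extract aurone glycosides too. A blue filter makes faint yellow appear dark. Try the GFP channel as well, because aurones often fluoresce, using the pale region as your comparison.
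3. If the usual sections show pigment, photograph them on the slide before dewaxing, with an overview and stage coordinates. Run the in situ as normal, photograph the same cells and overlay the images using veins and cell outlines. The pigment then never has to survive hybridization. If floating removes it, flatten them briefly on a minimal drop of water.
4. If only thick sections show it, alternate thick ones for colour with thin ones for the probe, or photograph the block face just before each ribbon.

Should the blocks turn out to be colourless because she orients the tissue at an earlier step, use one bud for the fallback. Halve it through the palate, photograph a fresh hand section from one cut face, and fix the other half so that your first sections match. Cryosections photographed before any washes are another option if you need the very same cells.

When you do fix again, use 4% PFA with your original ethanol series. Your existing blocks may already contain everything you need for the figure.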